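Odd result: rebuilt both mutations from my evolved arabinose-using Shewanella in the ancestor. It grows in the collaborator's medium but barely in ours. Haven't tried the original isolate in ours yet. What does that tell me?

It tells you that the two mutations are sufficient for growth in the collaborator's medium, provided the ancestor fails there and growth depends on arabinose. My bet is a difference between the media, but you can't yet say whether the reconstruction is complete.

Grow the ancestor, original isolate and rebuilt strain side by side in both media, with arabinose, lactate or no added carbon. Use washed cells at a starting OD600 of about 0.02, in triplicate with matched aeration, and follow them for several days.

1. If both mutants struggle only on arabinose in yours, the phenotype depends on the medium. Compare amino acids, yeast extract, trace metals, pH and sugar concentration, and confirm that both labs use L-arabinose. Then swap the differences individually. If theirs has more arabinose, try that first, since a newly evolved route can be inefficient and may need several times the usual substrate concentration.
2. If the original grows in yours but the rebuild doesn't, you probably missed a mutation. Recheck the reads for amplifications and insertion sequences, and test an independent rebuild to exclude a construction defect.
3. If everything struggles on lactate in yours too, remake your base medium and check the recipe.
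4. If the rebuild grows equally well in theirs without arabinose, it is living on supplements, and you haven't yet shown arabinose use.

Ask for a bottle of their medium and some sugar stock, since written recipes often omit the detail that matters.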